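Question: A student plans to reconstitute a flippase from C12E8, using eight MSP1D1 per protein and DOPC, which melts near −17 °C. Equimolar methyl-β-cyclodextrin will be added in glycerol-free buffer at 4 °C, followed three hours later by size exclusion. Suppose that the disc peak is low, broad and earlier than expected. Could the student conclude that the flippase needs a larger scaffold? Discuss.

Model answer: Gel-phase lipid is not a concern, since the reaction is some twenty degrees above the melting point. The significant feature is that a rapid trigger is paired with a temperature-sensitive rearrangement. If the rearrangement cannot keep up, even compatible components can assemble badly.

Cyclodextrin probably sequesters C12E8 faster than cold DOPC can redistribute. Low, broad, early peaks occur under cool conditions even with empty discs, so this profile cannot show that the flippase is too large. The size of the effect on loaded discs is unknown, and a scaffold change might be needless.

With cyclodextrin, lipid fluidity is insufficient for good assembly, and prolonging a cool incubation is not a reliable cure. The student should prewarm the same mixture for 5 minutes at 30 °C, add cyclodextrin all at once, incubate for 10–15 minutes and only then chill it for centrifugation and chromatography. If temperature was responsible, the peak at 280 nm should become taller and narrower, with flippase and scaffold coeluting ahead of empty discs.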